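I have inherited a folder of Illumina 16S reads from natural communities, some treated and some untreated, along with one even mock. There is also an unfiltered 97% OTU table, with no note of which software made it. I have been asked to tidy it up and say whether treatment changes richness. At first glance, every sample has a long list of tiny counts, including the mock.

I could keep lifting the cutoff until the mock comes right, but what would that prove? Only that abundant organisms outlast scarce artefacts. My real samples will have scarce organisms too, and I would be throwing those away unseen.

So I'll make sure non-16S reads were removed before clustering, drop table-wide singletons and doubletons, and try 0.005% of total reads. That number is only customary. Before looking at treatment labels, I'll see what every sample keeps at a quarter, half, double and four times that value. If believable OTUs that are plentiful in a few samples drop out at the default, I'll ease it.

What if the mock still has several times too many? Then I need to learn why. I'll check that its members are present, compare pieces of the extras with the references for chimeras, and search the other libraries for sources of contamination. I also need to identify the software. Uclust can leave hundreds of false OTUs, so I would rebuild with UPARSE, mothur or a denoiser.

Last, I'll rarefy and see whether the treatment difference depends on my cutoff.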